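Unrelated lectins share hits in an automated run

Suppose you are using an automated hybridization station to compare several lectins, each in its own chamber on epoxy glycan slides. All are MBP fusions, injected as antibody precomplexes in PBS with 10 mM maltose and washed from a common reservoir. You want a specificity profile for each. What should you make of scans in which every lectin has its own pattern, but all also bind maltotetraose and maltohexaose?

**Cause.** Suspect the maltose-binding protein tag that the samples share. With antibody-precomplexed fusions on epoxy slides in PBS, 10 mM maltose removes most tag binding but leaves signals on maltotriose and longer maltodextrins. The station automates that same assay, so having maltose in the samples is no reason to credit these spots to the lectins.

**Remedy.** Repeat the run with maltotriose as the competitor, which removes the visible tag signals.

1. Replace the maltose in every sample with 10 mM maltotriose. This is the essential correction. A suitable buffer is PBS, pH 7.4, with 0.1% BSA.
2. Combine each fusion with its detection antibodies in that buffer, and chill on ice for 15 minutes before injection.
3. Add competitor to the wash reservoir and prime the lines, so that the first wash contains it too. You can use 1 mM maltotriose, although the best wash composition remains undetermined.
4. Assign one chamber to MBP alone with maltotriose. Match the molarity and antibodies used for the fusions.
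5. Run another matched MBP sample without competitor, using a separate wash line or a separate run with flushed lines.
6. Scan with common settings. Maltodextrin spots should be present in the unblocked control and absent from the blocked one. Exclude any that remain, or switch tags if you need to read those positions.
7. Build each profile from glycans that are positive in every replicate spot and negative in the blocked control.

**If one lectin is expected to recognize glucose or α-glucans.** Maltotriose could suppress its own binding along with the tag's. Run an MBP-free version of that lectin with no competitor in either sample or wash. If it binds the maltodextrins, restore them to its profile. If it does not, leave them out.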